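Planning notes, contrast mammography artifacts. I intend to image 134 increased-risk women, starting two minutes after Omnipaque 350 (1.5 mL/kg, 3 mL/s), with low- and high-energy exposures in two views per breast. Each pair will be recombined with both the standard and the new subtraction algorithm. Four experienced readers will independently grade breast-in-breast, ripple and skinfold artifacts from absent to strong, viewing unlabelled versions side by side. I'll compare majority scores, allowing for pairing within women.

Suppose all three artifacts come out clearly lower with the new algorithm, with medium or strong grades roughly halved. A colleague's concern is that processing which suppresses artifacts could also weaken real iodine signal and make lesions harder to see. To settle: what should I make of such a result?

Both versions come from the same exposures, so dose, timing, compression, motion and breast composition are identical within each pair. A difference in grades therefore belongs to the processing. Readers may recognise an algorithm's look despite the missing labels, but that is unlikely to produce a halving of medium or strong grades across four independent readers.

Could the improvement come at the expense of iodine signal? For that to explain the result, the new algorithm would have to work largely by flattening or smoothing the whole image. These artifacts have more specific causes. Breast-in-breast reflects scatter and changing thickness near the periphery, ripple reflects slight motion between exposures, and skinfolds produce local thickness changes and trapped air. Iodine is distinguished by its jump in attenuation at about 33 keV, which lies between the two spectra. Better registration and thickness or scatter correction can reduce the artifacts while preserving that difference. Flattening severe enough to halve the prominent artifacts should also wash out vessels and background enhancement, which would probably be apparent side by side.

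A subtler loss of faint enhancement would not show up in my scores, but it would not make the artifact reduction untrue. Lesion visibility is a separate endpoint, and 134 increased-risk women are likely to include only a few cancers. Any claim about detection would need a comparison in cases with known enhancing lesions.

I should take the result at face value: the new algorithm reduces breast-in-breast, ripple and skinfold artifacts, roughly halving medium or strong grades on identical acquisitions. I will report each paired difference with its confidence interval and reader agreement, and describe the finding as artifact reduction, without claiming anything about diagnostic sensitivity.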